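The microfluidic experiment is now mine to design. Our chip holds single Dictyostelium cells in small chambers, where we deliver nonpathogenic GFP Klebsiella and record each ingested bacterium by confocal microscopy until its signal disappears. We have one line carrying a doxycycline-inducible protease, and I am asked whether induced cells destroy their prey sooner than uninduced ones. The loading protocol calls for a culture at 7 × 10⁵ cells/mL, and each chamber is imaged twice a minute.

The chip will make tracking easier, but what worries me is the flask. Cells grown that sparsely can dispose of Klebsiella in 3–5 minutes. With just six to ten images per event, I could easily miss any time the protease saves. I need the uninduced cells to take longer.

Growth to 2–5 × 10⁶/mL can push the half-life to around 17 minutes while leaving ingestion apparently intact. The evidence is narrow and may not transfer to a chip, so I will load uninduced cultures grown to 0.7, 2, 3.5 and 5 × 10⁶/mL, diluting only just before loading. I will keep the lowest density giving a 15–20 minute median with normal movement and feeding.

Only then will I compare induced and uninduced flasks, harvested together at that density. If induction slows growth, I must seed that flask more heavily, or its lower density could pass for a protease effect.

Each independent run will yield one value, 100 × uninduced area / induced area under the Kaplan–Meier curves over 0–75 minutes, censoring tracks that end while still fluorescent. If values stay above 100, with slow controls and comparable uptake, I can claim acceleration for densely grown cells.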